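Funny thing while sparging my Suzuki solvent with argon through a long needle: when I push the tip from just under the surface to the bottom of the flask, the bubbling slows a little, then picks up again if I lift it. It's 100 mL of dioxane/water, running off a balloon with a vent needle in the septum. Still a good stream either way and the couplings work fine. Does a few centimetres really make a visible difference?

Yes, it does, because a balloon supplies so little pressure. An ordinary one sits only about 20 to 30 mbar above atmospheric, and each centimetre of dioxane/water adds about 1 mbar of back pressure. Forming a bubble at the needle tip takes another 2 or 3 mbar, and what remains drives the gas through the needles. Lowering the tip by 4 cm therefore removes roughly 15 to 25% of the driving pressure, and the flow falls by about as much, which is easy to see. On a regulated supply at a few hundred millibar, throttled by a needle valve, you'd hardly notice it.

Nothing is wrong, and I'd keep the tip near the bottom. The bubbles spend longer in the liquid and mix the whole volume, which more than makes up for the slower stream. For 100 mL, the usual 15 to 20 minutes with stirring is plenty for a routine Suzuki. If the bubbling ever stops at depth, refill the balloon, and if that doesn't help, check the needle for a bit of septum or crystallised base.

When you finish, lift the tip into the headspace and pull the vent needle first, so the flask stays under slight argon pressure.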